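A hasty reader, seeing extra copies of a tagged yeast protein rescue a growth defect, would credit the normal protein. Yet a foreign tail can, by an unknown mechanism, confer rescue that the untagged protein cannot. An addition meant only for detection can change what a protein does.

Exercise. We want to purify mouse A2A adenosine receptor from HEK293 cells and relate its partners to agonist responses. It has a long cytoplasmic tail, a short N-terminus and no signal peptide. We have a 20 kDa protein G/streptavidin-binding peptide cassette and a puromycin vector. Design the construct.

Solution. Here too a modified protein must represent the native one, and additions near working surfaces can make or break contacts. Our cassette corresponds to the yeast tail, but on the cytoplasmic side it may remove activity, leaving us studying a poorly signalling receptor.

On human A2A, this cassette at the C-terminus cuts agonist potency about 20-fold, despite the long tail and normal antagonist affinity. At the short N-terminus it preserves signalling. Start there for mouse, keeping the native stop codon, and confirm the choice. Isolate about three clones, match their expression to untagged controls by antagonist binding, and run full CGS21680 curves for cAMP. Accept an EC50 ratio near one with a comparable maximum.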